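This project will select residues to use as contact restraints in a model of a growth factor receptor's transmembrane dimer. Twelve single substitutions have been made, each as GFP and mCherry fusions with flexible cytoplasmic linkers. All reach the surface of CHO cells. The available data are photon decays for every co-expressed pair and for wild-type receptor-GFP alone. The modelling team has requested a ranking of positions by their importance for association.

**Required measurements.** Ranking will wait until every substitution has its own donor-only lifetime. A remote mutation can shift this baseline by as much as FRET itself, despite normal trafficking. Against a wild-type reference, an upward shift would invent a contact residue, while a downward shift could conceal a real one. These shifts cannot currently be predicted.

**Acquisition.** Each construct will be reimaged with and without its matching acceptor in the same session, using identical settings and membrane regions. Including wild type, this requires 26 transfections per full replicate, plus a non-interacting membrane control.

**Baseline review.** Donor-only values will be compared first. Any departure beyond replicate scatter will prompt construct verification and an emission spectrum. If the spectrum has moved, crosstalk, detection corrections and the Förster radius will be reassessed.

**Ranking.** For each variant v, we will compute E(v) = 1 − τDA(v)/τD(v) from its amplitude-weighted paired and donor-only lifetimes. Positions will be ordered by loss of efficiency at matched acceptor expression and low surface density. Leading candidates will be checked by co-immunoprecipitation before becoming restraints.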